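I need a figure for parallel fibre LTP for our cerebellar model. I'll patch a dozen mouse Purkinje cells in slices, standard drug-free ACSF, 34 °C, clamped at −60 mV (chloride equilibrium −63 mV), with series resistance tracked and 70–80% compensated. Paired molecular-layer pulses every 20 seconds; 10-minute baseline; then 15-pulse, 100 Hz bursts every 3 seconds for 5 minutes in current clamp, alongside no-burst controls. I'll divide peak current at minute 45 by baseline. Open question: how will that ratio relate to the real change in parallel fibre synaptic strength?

Let's work out what contributes to that peak. Our electrode recruits interneurons as well as parallel fibres, and drug-free ACSF leaves GABA-A transmission intact, so plasticity of inhibition could enter the ratio. But excitation has about 60 mV of driving force and inhibition only 3 mV. As rough figures, 5 nS of excitation gives 300 pA inward, while 5–10 nS of inhibition gives 15–30 pA outward. Feedforward inhibition also arrives slightly later, so only part overlaps the peak. To mimic a 30% potentiation we need 90 pA, and even abolishing inhibition would fall well short. Imperfect dendritic clamp adds some driving force and shunting, but realistic changes in inhibition should still shift the ratio only modestly.

Could the bursts move the chloride equilibrium? We deliver 1,500 pulses in current clamp, so some chloride loading is plausible, and intact inhibition will help shape the plasticity induced. However, KCC2 and exchange with the pipette should restore chloride within seconds to minutes at 34 °C, long before our readout. Inhibition's influence on induction is part of the real synaptic change.

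Then we have the pipette itself, which dialyses the cell and adds series resistance. Compensation leaves roughly 2–3 MΩ from a typical 10 MΩ, so a 300 pA current causes under 1 mV of error. Stable filtering largely cancels in the ratio, tracking reveals changing access, and the no-burst cells show any rundown.

We should therefore expect the ratio to track the real change in parallel fibre strength closely, probably within several percentage points of systematic error. A ratio of 1.3 with flat controls means about 30% potentiation. For the model, we use the first response of each pair, average a few minutes around minute 45, correct for control drift, and label the figure as LTP induced with inhibition intact.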